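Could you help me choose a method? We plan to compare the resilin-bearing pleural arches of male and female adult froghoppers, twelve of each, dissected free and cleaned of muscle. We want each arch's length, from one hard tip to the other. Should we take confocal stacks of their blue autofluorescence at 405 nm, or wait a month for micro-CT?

Use the confocal, and here is why. Your specimens contain two materials that glow in one channel, and in such cases light from one gets credited to the other. Chitinous cuticle fluoresces blue at 405 nm, so anyone counting blue voxels as resilin would tend to overestimate it.

That error needs a question about which material is which, however, and yours concerns only where the arch ends. The cuticle will certainly glow, and that helpfully shows you the tips.

Someone mapping the resilin would need Acridine Orange, read at 520–580 nm under 488 nm excitation, leaving the blue channel for cuticle. You can leave your arches unstained. Excite at 405 nm, collect 410–465 nm, and measure between the same two landmarks in each calibrated stack.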